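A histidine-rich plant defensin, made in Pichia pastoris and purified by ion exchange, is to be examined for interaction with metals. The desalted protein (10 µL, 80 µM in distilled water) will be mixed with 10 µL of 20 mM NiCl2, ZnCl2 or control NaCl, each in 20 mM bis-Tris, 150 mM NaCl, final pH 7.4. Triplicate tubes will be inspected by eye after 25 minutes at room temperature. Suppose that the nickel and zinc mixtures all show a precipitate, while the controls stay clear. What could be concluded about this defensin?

Your NaCl tubes show that the protein tolerates the buffer, but they cannot show that the metals stay dissolved, so the first question is whether the solid could be inorganic. Each mixture contains 10 mM metal, 10 mM bis-Tris and 40 µM protein. Nickel should remain soluble at pH 7.4, particularly as bis-Tris complexes it. Zinc is closer to its hydroxide solubility limit, although it is also partly complexed. However, both metals are already in buffer at twice their final concentration, and you are diluting them with essentially unbuffered water. A stock that is clear at the working pH is very unlikely to precipitate on dilution, and a cloudy one would be obvious beforehand.

The protein preparation could also bring in an anion such as phosphate. Visible metal phosphate would need roughly tenths of a millimolar or more to survive purification and desalting, which is unlikely in a properly desalted sample. By contrast, the protein itself, at roughly 0.2 mg/mL, is sufficient to give visible turbidity.

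The divalent salts also raise ionic strength more than the NaCl does, by about 20 mM at most on a background of 75 mM. That is far too little to make ordinary salting out a persuasive explanation. Bridging of protein molecules through exposed histidines is much more plausible, since both metals readily coordinate imidazole at this pH.

You can reasonably conclude that the defensin interacts with nickel and zinc and precipitates under these conditions, most likely through metal-mediated cross-linking. Mixing each stock with water alongside would cheaply document that the metals stay dissolved, and I would expect those tubes to remain clear. With a 250-fold excess of metal, the result is qualitative: it does not establish affinity, stoichiometry, selectivity, the residues involved or a role in the plant.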